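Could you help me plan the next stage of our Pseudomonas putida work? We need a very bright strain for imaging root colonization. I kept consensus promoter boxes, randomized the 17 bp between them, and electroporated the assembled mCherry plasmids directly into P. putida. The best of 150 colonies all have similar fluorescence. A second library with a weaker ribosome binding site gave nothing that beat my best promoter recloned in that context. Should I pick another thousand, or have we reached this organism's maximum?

Hold off on picking. Most variants of a near-optimal promoter can disappear before colonies form, and more picking cannot retrieve them. Your second library doesn't exclude this, since transcription or the RNA itself could do the harm. The evidence is limited to one E. coli system, so test it in Pseudomonas.

First, assemble your library in replicate alongside a 15 bp spacer version and a version lacking both boxes, using equal DNA and one batch of cells. Estimate survival as library colonies divided by control colonies, and look for a shortfall exceeding replicate scatter.

Next, sequence about forty random clones from each. A motif of k set bases at one position should occur at 1/4^k, and the boxless version will show any synthesis skew. Fix any enriched motif in a fresh random library and measure output, because it may rescue cells by weakening transcription.

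If counts and sequences match the controls, treat your clones as an ordinary sample. Otherwise, call your best promoter the strongest recoverable on this plasmid. A single-copy construct might recover more, but trust that untested remedy only once yield and composition approach the controls.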